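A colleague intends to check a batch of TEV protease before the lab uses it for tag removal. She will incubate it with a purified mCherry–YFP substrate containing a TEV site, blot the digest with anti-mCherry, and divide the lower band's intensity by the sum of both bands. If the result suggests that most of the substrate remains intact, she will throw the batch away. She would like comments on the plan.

The rule for discarding the enzyme needs changing. Her calculation assumes that free mCherry and the fusion are recovered equally and give the same signal per molecule. For mCherry–YFP reporters in virus-particle lysates, anti-mCherry yields a cleaved fraction several-fold smaller than anti-GFP yields, and a release assay without transfer sits closer to the larger one. It is not established that purified digests share this discrepancy, so she should look for it directly and borrow no correction factor.

She should take a partly digested time point and run it in two lanes. One gets anti-mCherry and the other gets anti-GFP, which recognizes YFP. From unsaturated images, she should calculate product/(product + intact substrate) for each. Cutting produces the halves in equal numbers, so a markedly smaller mCherry fraction means her assay is affected.

Matching fractions would still leave room for both fragments to be under-detected, so she should also assess the digest by a method that involves no transfer.

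Her original ratio can show the broad course of digestion. The batch should go in the bin only if the other two readouts also indicate poor cutting.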